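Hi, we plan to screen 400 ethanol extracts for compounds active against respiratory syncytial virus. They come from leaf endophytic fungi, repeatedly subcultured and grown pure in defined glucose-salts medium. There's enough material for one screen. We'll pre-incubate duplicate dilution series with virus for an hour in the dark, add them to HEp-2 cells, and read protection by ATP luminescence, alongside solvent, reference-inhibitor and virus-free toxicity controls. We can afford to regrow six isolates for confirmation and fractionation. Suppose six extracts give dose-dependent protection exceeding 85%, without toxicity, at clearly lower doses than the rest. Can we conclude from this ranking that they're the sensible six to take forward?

Your ranking would mislead you if the top extracts shared something that mimics useful antiviral activity. With leaf-derived material, the obvious candidates are tannins, which bind virions during pre-incubation and can look both potent and harmless. But your fungi have been repeatedly subcultured and grown pure, so plant carryover is not credible, and glucose-salts medium contributes no complex broth ingredients. Ethanol also extracts little of the large polysaccharide that could block RSV attachment.

Some endophytes make photosensitizing pigments that destroy enveloped viruses, but your pre-incubation is in the dark. Fungal lipids or surfactants could still damage the envelope. Indiscriminate membrane disruption tends to harm cells too, however, so strong protection at low, nontoxic doses weighs against it. A compound that selectively inactivates virions would still meet your stated aim.

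An extract might instead raise the luminescence by stimulating growth or affecting luciferase, but it would do so in your virus-free wells too. The solvent controls cover ethanol's effect on the virus, and the reference inhibitor shows that the assay detects real protection. An occasional well that missed its inoculum would not produce dose dependence in duplicate series.

Crude extracts also differ in how much active compound they contain, so you may rank an abundant, moderate inhibitor above a scarce, excellent one, and some of the six may share a compound. Those questions are what fractionation resolves. They give you no reason to prefer a weaker extract, and strong starting activity makes purification easier to follow. The clear gap from the rest also makes it unlikely that noise chose your winners.

What remains is the ordinary attrition risk of natural-product screening, which your confirmation step is there to handle. Yes, these are the sensible six to regrow.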